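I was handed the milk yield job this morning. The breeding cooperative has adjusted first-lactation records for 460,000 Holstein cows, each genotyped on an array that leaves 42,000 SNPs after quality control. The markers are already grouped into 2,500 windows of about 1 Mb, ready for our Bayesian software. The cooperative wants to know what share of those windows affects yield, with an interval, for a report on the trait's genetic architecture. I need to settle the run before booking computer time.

These data arise because each cow inherits chromosome segments, some carrying causal loci, and the SNPs track those segments. The share of windows with effects, P, reflects where the loci lie.

Could the model overstate it? That happens when SNPs vastly outnumber records, probably because empty windows have enough markers to fit noise. I would then estimate P on an evenly thinned panel and fix it for the dense run. But I have 460,000 records for 42,000 SNPs, about eleven cows per marker. There is no surplus of markers, and thinning would only discard information.

I'll estimate P directly from all the SNPs, with a uniform prior. At each iteration I'll count the included windows, w, and draw P from Beta(1 + w, 1 + 2,500 − w). I'll keep one common SNP-effect variance, since separate variances would let a window fall silent without being excluded. After routine convergence checks on chains started at 0.04 and 0.4, I'll send the posterior mean and credible interval.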